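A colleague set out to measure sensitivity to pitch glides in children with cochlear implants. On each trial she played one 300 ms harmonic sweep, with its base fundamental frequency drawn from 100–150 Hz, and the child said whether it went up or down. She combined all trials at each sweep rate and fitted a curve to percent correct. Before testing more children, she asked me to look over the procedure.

My main concern is that listeners call high sounds "up" and low sounds "down", even when randomization makes height uninformative. Steep falls start high, so they can be mislabeled more often than gentler ones. Pooling hides this. She should split accuracy by direction and look for opposite slopes against base frequency, or falls that worsen with rate.

I recommend an odd-one-out task. Both sweeps should span exactly the same range, from the base to base × 2^(rate × duration), with rate in octaves/s. The child hears a reference of random direction, then a copy and a reversal in random order, and picks the one that differed. Overall height now favors neither answer.

Rates should double from 0.17 to about 11 octaves/s, since implanted children need roughly 2.5, with wide variation. They often plateau well below perfect, so she should fit each direction with a Weibull function of log rate and a loose lapse prior, such as 0 ± 30%. She should report where z(P_rising) + z(P_falling) reaches 0.77, with z the inverse normal function, and call curves that never cross unmeasurable.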